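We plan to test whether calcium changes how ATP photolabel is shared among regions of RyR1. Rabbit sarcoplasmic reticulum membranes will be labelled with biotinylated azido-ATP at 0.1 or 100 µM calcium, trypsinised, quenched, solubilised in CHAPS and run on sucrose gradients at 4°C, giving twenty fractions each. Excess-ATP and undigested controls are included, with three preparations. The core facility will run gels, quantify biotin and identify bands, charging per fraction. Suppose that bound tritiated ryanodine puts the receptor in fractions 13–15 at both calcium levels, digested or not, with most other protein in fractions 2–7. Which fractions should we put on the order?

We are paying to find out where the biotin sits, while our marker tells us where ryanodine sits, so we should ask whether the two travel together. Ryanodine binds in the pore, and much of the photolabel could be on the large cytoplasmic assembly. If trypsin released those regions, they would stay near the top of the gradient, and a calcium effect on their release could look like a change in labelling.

How much could leave without our seeing the peak move? At similar shape, sedimentation scales roughly as mass to the two-thirds power, so losing a tenth of the receptor slows it by about 7%. That is around one fraction, easily missed in a peak three fractions wide. Yet a tenth is over 50 kDa per subunit, enough for a whole domain. Photolabel concentrates near binding sites, so such a domain could carry much of our biotin. We cannot say that one is shed, but the ryanodine profile does not exclude it.

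A released piece would stay near the top, among fragments of the calcium pump and other ATP-binding proteins. Their labelling can also be competed by ATP, so only band identification would distinguish it. Leaving it out would inflate the shares of all the retained regions, perhaps differently at each calcium level.

We will order 13–15 individually and the rest of each gradient, including any pellet, as pools of neighbouring fractions to contain the cost. We will have competable bands identified throughout, and sum each RyR1 region's label, corrected for the proportion loaded, before comparing shares.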